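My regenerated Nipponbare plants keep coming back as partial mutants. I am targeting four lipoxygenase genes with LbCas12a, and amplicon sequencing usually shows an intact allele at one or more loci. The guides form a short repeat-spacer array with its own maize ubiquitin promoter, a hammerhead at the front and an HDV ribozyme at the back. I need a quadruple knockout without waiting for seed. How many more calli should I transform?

Partial genotypes arise when editing fails to reach every allele before a callus cell gives rise to a shoot. How often that happens depends heavily on construct layout. Yours can leave most rice lines incomplete, despite its strong promoter and Cas12a's own processing activity, so more calli would be an expensive remedy.

Keep your spacers and your two separate Pol II cassettes, but make each guide a hammerhead-crRNA-HDV unit. Join the four units by Golden Gate behind the guide promoter. This combination can make nearly all lines biallelic. Moving those units onto the nuclease transcript would lose much of the benefit.

Labs have had mixed outcomes, and the supporting evidence covers few guides in rice cultured at 32 °C. Verify the gain by raising at least 30 independent lines from each construct. Classify each locus by sequencing as wild type, monoallelic, biallelic or chimeric, and find the fraction f biallelic at all four. Future batches then need at least ln(0.05)/ln(1-f) lines for a 95% chance of including one such plant.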